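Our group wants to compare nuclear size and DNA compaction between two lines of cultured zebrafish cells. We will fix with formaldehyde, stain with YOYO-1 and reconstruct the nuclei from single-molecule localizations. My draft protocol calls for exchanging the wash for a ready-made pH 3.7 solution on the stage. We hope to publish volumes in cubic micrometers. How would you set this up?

Lower the pH gradually on the sealed sample. Use fresh PBS carrying 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose, and wait three to five hours while a second preparation confirms the approach to pH 3.7. Then record isolated flashes near 490 nm at 1–2 kW/cm².

A ready-made acid risks making your nuclei look small and compact. In fixed human HeLa cells, a sudden change to acidified water removes around two fifths of nuclear volume, whereas gradual acidification is much gentler at confocal resolution.

Since you have fish cells and want absolute volumes, check both lines. Label with 10 µM EdU for 12 minutes, fix, and attach a dye spectrally distinct from YOYO-1. Take 3D confocal stacks in plain PBS, then of the same nuclei after the wait, and compare volumes and nearest-neighbor focus distances. Roughly a tenth of the foci will probably go undetected the second time, inflating distances and potentially masking contraction. Publish volumes from the slow preparation only after this comparison shows that size is preserved.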